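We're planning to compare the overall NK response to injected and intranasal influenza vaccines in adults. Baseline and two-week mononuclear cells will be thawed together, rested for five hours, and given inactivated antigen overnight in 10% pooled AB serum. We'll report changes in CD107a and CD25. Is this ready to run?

Every sample will share a biological supplement that can itself drive your readouts. Such a supplement can set the response at a similar level whatever happened to the donor. Adult serum brings anti-influenza IgG, which supports both markers from baseline onward, so two different vaccines could look equally inert.

Make two changes first. Measure antibody effects by putting paired pre- and post-vaccination plasma on the same baseline cells, with split antigen for six hours. Analyse the vaccines separately, since CD107a can rise after injection, whereas that isn't seen after intranasal dosing. Results conflict across labs, so check the direction in your hands.

For cellular effects, replace CD25, which depends on IgG and type I interferon but not detectably on IL-2. Read IFN-γ at 18 hours in intact and protein G-depleted portions of one serum lot, and compare visits within each medium, stratified by cytomegalovirus status.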